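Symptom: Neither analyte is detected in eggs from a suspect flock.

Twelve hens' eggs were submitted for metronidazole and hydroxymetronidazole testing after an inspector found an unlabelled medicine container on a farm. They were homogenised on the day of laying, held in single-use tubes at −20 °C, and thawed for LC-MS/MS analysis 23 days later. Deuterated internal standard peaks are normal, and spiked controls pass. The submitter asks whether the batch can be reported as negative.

Assessment: A negative after several weeks of storage is doubtful when the eggs have been refrigerated. A month at 4 °C can take away more than half of the parent drug and around three quarters of the hydroxy metabolite, enough to erase small peaks. Internal standards and fresh spikes still pass, because they are added after the loss.

These samples, however, went to −20 °C on the day of laying and were thawed once, 23 days later. Both compounds are stable for a month at that temperature. Storage gives no reason to doubt this batch, so review it in the ordinary way.

Action:

1. Match the tube labels to the submission form and the injection sequence.

2. Confirm that the matrix-matched calibration meets its acceptance criteria and that the lowest calibrant gives clear peaks for both analytes.

3. Record the internal standard responses and control recoveries. Their normal values show that extraction and detection worked.

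4. Inspect each sample's chromatograms at the expected retention times, in case the software has missed a small peak. Assess any such peak by the usual identification criteria.

5. If none is found, report each compound as not detected and give its detection limit. State that the homogenates were stored for 23 days at −20 °C.

There is no need to apply a loss factor, extend the calibration downwards or repeat the work with a more sensitive extraction. As with any negative, the finding covers the eggs submitted and does not establish the flock's entire treatment history.

Keep the spare tubes frozen under the normal retention procedure. A retest after more than a month, or on a repeatedly thawed tube, would need its own stability check. The present results can be released once the routine review is complete.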